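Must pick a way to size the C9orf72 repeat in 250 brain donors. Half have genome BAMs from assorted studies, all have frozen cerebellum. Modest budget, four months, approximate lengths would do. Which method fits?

I'd screen all 250 by PCR on cerebellar DNA, then size only the expansion carriers by Southern blot. That gives you comparable, approximate lengths while keeping the expensive step small.

1. Extract DNA gently from about 50 to 100 mg of tissue, aiming for at least 20 µg. Check integrity on a gel, because degraded postmortem DNA loses the longest alleles.
2. Run fluorescent flanking PCR and repeat-primed PCR, ideally from both directions, with known positive controls. This sizes normal and intermediate alleles and detects expansions that would otherwise look homozygous normal. Asuragen's AmplideX kit saves optimization and sizes up to about 145 repeats, but most pathogenic alleles are far longer.
3. Blot the carriers using 5 to 10 µg of DNA, an XbaI digest, a 0.8% gel and a DIG-labeled flanking probe. Record the peak and range of each smear, and put one shared positive control on every blot.

Allow about six weeks for extraction and screening and eight for blots, leaving time for repeats. Pilot the blot on a few known carriers now, since it's the step most likely to delay you.

If nobody nearby runs Southerns, outsource the carriers for amplification-free long reads, using PacBio PureTarget or Cas9-targeted nanopore sequencing. These are also better if you want methylation or interruptions, though they can undersample the longest alleles. If your cohort is mostly carriers, get a quote before committing to blots, as multiplexing may be competitive. Optical genome mapping handles very long expansions well, but costs more and needs exceptionally intact DNA.

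Use the BAMs only as a cross-check. ExpansionHunter identifies carriers well in PCR-free genomes, but sizes large expansions poorly, and mixed library preparations and source tissues would make lengths track the study of origin.

Report your results as cerebellar lengths, because expansions there tend to be shorter than in the same donor's frontal cortex.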